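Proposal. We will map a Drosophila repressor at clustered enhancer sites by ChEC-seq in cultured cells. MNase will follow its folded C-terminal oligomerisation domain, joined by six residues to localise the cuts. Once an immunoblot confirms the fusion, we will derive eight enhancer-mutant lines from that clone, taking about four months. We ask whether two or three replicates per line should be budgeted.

Review. All eight lines inherit a probe on a minimal tether, mounted on a domain that doesn't bind the target. Such a mounting can leave a probe stranded while the protein looks perfectly healthy.

The oligomerisation domain might keep MNase from the DNA, in which case no number of replicates would rescue those four months. I can only suspect this in flies, but yeast Rap1 loses detectable cleavage with a short C-terminal linker, probably through inadequate reach.

Shortening offers no assured gain in resolution, so build the parent with the established 33-residue linker, triple FLAG included. Test the six-residue version only beside it. Before deriving any mutants, require calcium-dependent cutting above free MNase at known sites, finding the digestion time by a pilot series. Then budget three replicates per line.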